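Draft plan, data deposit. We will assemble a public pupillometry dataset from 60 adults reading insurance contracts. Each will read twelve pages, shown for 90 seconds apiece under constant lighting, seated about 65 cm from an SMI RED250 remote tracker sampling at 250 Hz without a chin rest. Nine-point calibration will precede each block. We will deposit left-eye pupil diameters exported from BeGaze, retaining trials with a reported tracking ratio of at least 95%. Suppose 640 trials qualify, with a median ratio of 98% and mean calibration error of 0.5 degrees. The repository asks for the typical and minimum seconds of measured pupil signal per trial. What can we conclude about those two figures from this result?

With 90-second pages, the tempting calculation is that 98% gives a median of 88.2 seconds and the 95% cutoff guarantees at least 85.5 seconds. The arithmetic is right, but it answers the repository only if the tracking ratio counts the same thing that you are depositing.

BeGaze's ratio describes the availability of gaze positions, essentially the share of expected samples with nonzero coordinates. Your deposit contains left-eye pupil diameters. The two are related, since the tracker normally finds a pupil to estimate gaze, but they need not be valid in the same rows. Depending on recording and export settings, gaze may remain available from the right eye while the left is lost, or filtering may carry a position through a brief dropout. Around blinks, a position can also accompany a diameter distorted by the eyelid. Without a chin rest, losing one eye during a head turn is a realistic risk, and just one affected trial could break your claimed minimum.

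The other figures do not close that gap. Calibration error of 0.5 degrees concerns where people looked and says nothing about pupil completeness. Constant lighting helps with interpreting diameter, but does not ensure it was recorded. Retaining 640 of 720 trials is reasonable, although it means your summary describes only the selected trials. Nor does sampling at 250 Hz mean that all 22,500 expected rows contain a measurement.

I would therefore treat 88.2 and 85.5 seconds as the nominal median and lower bound for reported gaze tracking, with both pupil figures still undetermined. Obtain them from the unsmoothed export by counting finite, positive left-eye diameters outside marked blinks in each trial, dividing by 250, and reporting the median and minimum with that rule. As one check, look for runs of identical diameters that suggest held values. I am confident the ratio alone cannot establish either figure, even though the true median may turn out to be close.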